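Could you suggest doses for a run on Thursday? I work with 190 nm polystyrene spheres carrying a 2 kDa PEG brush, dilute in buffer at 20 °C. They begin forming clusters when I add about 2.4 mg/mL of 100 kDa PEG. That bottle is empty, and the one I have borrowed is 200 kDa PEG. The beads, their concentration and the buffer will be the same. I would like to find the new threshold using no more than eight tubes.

Most people would scale the known threshold by coil size and test around the answer, and that is the right approach here. Such scaling fails badly when grafted beads are moved to short PEG of about 2–8 kDa, which can take 40–50 times the mass concentration, possibly because small coils enter the brush. Your replacement is 200 kDa, so its coils are even larger relative to the brush than before.

For hard spheres, onset mass concentration varies roughly as molecular weight divided by the square of the coil radius. Doubling the chain length therefore lowers it by about a tenth, to a little over 2 mg/mL. Scaling by overlap concentration gives about 1.4 mg/mL.

Cover both estimates with final concentrations of 0, 0.5, 1, 1.5, 2, 2.5, 3 and 4 mg/mL, made from a 10 mg/mL stock. Stay near 20 °C and use microscopy or light scattering, since long-chain clusters may not settle. Allow between a day and two weeks for equilibration, then check that dilution below onset breaks them up.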